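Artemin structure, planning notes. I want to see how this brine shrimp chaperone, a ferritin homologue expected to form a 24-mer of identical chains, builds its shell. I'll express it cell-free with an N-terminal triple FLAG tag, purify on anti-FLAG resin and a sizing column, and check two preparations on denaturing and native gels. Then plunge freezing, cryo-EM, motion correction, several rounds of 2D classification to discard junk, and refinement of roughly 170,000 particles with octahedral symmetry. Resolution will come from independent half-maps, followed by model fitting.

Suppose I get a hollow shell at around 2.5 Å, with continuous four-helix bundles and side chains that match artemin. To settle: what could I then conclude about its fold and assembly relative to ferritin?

Let's start with the sizes. An artemin chain is roughly 26 kDa and the tag adds about 3, so we expect a particle near 700 kDa and 12 to 13 nm across, which is easy to align. A grid takes about 3 µL at perhaps 1 mg/mL, so tens of micrograms from a cell-free reaction will do. That concentration is roughly 35 µM in subunits, and a shell that survives the more dilute sizing column is unlikely to fall apart during a few seconds of blotting. Our 170,000 particles provide about four million subunit views, ample for 2.5 Å.

Could imposing octahedral symmetry manufacture the shell? It can make a wrong assembly look regular at low resolution, but averaging nonequivalent chains would smear the helices and erase side chains. Continuous bundles with artemin's own side chains rule that out in practice, and also exclude a ferritin carried over from the extract. Symmetry will still blur flexible or asymmetric parts, so an apparently empty cavity could contain disordered C-terminal tails.

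We might also wonder whether the tag or particle selection gives us an unrepresentative form. Ferritin N-termini face outward, and 24 flexible tags, about a tenth of the mass, have room there and are very unlikely to create a precise cage. Classification could discard smaller oligomers, but the sizing profile and native gels would reveal a large population of those in the purified material. Their presence would not alter the structure of the shells we solved.

So we could conclude that artemin adopts the ferritin four-helix-bundle fold and self-assembles into a ferritin-like, octahedral 24-mer. We could compare its twofold, threefold and fourfold contacts, its pores, and the residues at the positions of ferritin's ferroxidase centre directly. The order of assembly and the chaperone mechanism would need separate experiments.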